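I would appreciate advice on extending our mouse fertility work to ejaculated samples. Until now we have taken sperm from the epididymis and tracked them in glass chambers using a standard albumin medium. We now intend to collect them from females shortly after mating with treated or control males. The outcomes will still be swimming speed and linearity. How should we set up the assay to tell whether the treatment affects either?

Your main job is to qualify a new chamber surface. Albumin is usually enough for epididymal sperm, but after ejaculation most mouse sperm adhere to glass by the head regardless. Their tails keep working, so they can enter the analysis as slow, nonlinear swimmers. Any treatment effect on adhesion would then look like a motility effect.

Begin with a candidate coating. Immerse clean, warm slides and coverslips in melted 0.5–1% aqueous agarose, drain them and let them dry. Mount them film to film across 100 µm spacers, rehydrate with medium at 37°C and remove the surplus.

Next, establish whether it works, because that is not assured. Load one fresh ejaculate into coated and uncoated chambers. Do not substitute epididymal sperm, which make even bare glass look acceptable. Count both brief and lasting attachment, and proceed at around 10% or less with flagellar activity intact. If it fails, inspect the coverage or switch to poly-HEMA.

Finally, keep the time from mating to filming short and constant. Measure freely swimming cells, and present attachment for every male alongside the kinematics.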